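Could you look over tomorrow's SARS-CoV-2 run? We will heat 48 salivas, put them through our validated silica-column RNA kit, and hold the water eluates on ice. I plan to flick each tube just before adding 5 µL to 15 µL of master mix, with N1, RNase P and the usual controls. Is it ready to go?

Whenever a specimen is stirred and then given to an enzyme, I ask what else goes in, because fellow travellers can depress the signal. Too much of one DNA elution buffer, for instance, reportedly inhibits Nanopore library preparation.

With unextracted saliva, mixing can produce false negatives, probably by lifting particulates. People running that method should settle tubes for five minutes, take supernatant and check the benefit themselves, as results vary by laboratory. Even then, viral signal can disappear despite normal RNase P.

You, though, will be flicking purified RNA in water. The columns and washes will already have removed the debris, and mixing a clean solution simply makes it uniform. Flick the tubes, transfer your 5 µL and read the plate against your usual controls. It's ready.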